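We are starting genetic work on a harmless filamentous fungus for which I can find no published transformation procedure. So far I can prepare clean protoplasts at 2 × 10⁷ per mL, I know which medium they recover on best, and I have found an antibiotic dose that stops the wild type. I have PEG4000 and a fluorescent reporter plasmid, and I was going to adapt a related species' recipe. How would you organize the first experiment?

Spend it on choosing the sugar in your transformation buffer and PEG solution. That choice can separate a working procedure from almost total failure, and neither a relative's recipe nor your best recovery medium reliably predicts it.

1. Prepare three buffers containing 50 mM CaCl₂, 50 mM Tris-HCl at pH 8.0, and 200 g/L of sorbitol, sucrose or mannitol. Keep mannitol despite its marginal solubility, warming it until clear. Add a 1.10 M sucrose version to compare at equal molarity.
2. Make 20%, 40% and 60% PEG4000 in each. Test every pairing three times, since getting either factor wrong can mask the other.
3. Give each tube 200 µL of the same protoplast batch in its assigned buffer and 10 µg DNA. Chill for 30 minutes on ice, gradually add 1 mL matching PEG, and hold for 30 more.
4. Recover and plate everything identically, then pick the highest transformant count. Optimize plates afterwards.
5. Subculture six times and confirm by PCR and fluorescence beside untransformed controls.

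Mannitol with 40% PEG suits Ilyonectria on present, slender evidence, but many fungi do well in the other sugars, so let your counts decide.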